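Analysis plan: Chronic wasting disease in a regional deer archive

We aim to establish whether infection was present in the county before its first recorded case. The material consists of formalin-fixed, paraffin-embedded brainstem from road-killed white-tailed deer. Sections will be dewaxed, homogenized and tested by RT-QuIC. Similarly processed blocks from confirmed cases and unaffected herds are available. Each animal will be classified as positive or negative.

Accepting any reaction at 10⁻² or 10⁻³ could falsely backdate the disease's arrival, because concentrated dewaxed negatives sometimes react. Microtome carry-over can survive retesting, so every block will be defaced with one new blade and sampled with another. Reactive controls and suspect samples will be recut likewise. We will then fix one dilution that best separates known positives from dozens of matched negatives, starting at 10⁻⁴ tissue (1:1,000 of 10% homogenate), and verify it independently. Deer require their own titration, and early infections may need heavier loading. Signals appearing only at stronger concentrations will require immunohistochemical confirmation.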